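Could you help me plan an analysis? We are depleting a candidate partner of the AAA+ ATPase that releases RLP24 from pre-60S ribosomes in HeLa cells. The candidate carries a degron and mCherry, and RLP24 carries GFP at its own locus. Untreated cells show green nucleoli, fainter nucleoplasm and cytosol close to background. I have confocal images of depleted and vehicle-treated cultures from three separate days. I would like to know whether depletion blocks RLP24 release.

A quick answer based only on the cytosol-to-nucleus ratio could mistake nuclear dimming for blocked release, so measure the cytosol itself. Your RLP24-GFP is the right reporter for that.

Tagging the substrate becomes misleading when it is already abundant in the cytosol, as RPL24C-YFP is in Arabidopsis roots. There, total fluorescence can fall while the particle-bound pool grows. Your untreated cytosol is close to background, and human RLP24 accumulates there when release fails. Go ahead with the standard analysis.

1. Check that depleted and vehicle images from each day share the same laser power, gain and other settings. Exclude saturated regions from measurement.
2. Identify depleted cells by loss of mCherry. Select them before viewing GFP so that the outcome does not influence your choice.
3. Outline the nucleus and a cytosolic region in each cell, staying clear of the nuclear edge. Measure a cell-free area for background.
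4. Subtract background from mean cytosolic GFP intensity. An increase in this value is your main readout.
5. Calculate (cytosol − background)/(nucleus − background) as a supplement, and report the nuclear values alongside it.
6. Average the cells within each culture and compare depleted with vehicle cultures by day. Judge the change against variation among your controls, treating the three days as your replicates.
7. To confirm that the extra protein is on particles, separate cytosolic extracts on sucrose gradients and compare the 60S fractions by mass spectrometry, normalized to total signal. RLP24 should be enriched after depletion if it is being retained.

A cytosolic gain together with 60S enrichment supports a requirement for your candidate in RLP24 release. If only the ratio rises, the images have not demonstrated a block. You can begin with the files you already have.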